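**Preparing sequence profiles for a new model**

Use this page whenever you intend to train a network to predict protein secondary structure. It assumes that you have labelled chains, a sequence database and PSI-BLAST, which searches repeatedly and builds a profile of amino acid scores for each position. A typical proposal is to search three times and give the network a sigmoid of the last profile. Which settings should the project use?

1. Start with the profiles from rounds 1 and 2, concatenated into 40 log-odds columns. In the eight-state predictor SecNet, searching UniRef90, relying on round 3 instead forfeits nearly two percentage points.
2. Keep the scores raw, because a sigmoid takes about half a point off SecNet's accuracy.
3. Use `-save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`, and confirm that each round is saved. If a search converges early, repeat its last profile so that the input width stays constant.
4. Check the choice locally, because the ranking is not the same in every laboratory. Search a subset for three rounds, then train on round 1, round 3 and the early stack, each with and without a sigmoid.
5. Compare on one validation set, using a few seeds and a paired bootstrap over proteins to measure noise. Enlarge the subset if noise could conceal a worthwhile difference.
6. Hold back test proteins below 25% identity to the training and validation chains, so that close relatives don't inflate final accuracy.
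7. Build the full dataset with the input that clearly wins. When the leaders tie, choose the cheapest.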